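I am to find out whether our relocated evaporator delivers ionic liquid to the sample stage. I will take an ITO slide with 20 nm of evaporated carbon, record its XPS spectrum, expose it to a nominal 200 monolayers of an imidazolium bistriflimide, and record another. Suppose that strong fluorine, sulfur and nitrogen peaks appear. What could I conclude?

Prior contamination is the natural objection, but the first spectrum provides that baseline.

I will be wetting a weakly held film, and such films can move, changing the surface under study. This much ionic liquid can strip back the carbon, so that droplet shapes assigned to it partly reflect ITO.

That may well happen here, but it misleads only if the answer depends on what lies beneath the liquid. Mine does not. Rearranging carbon and ITO cannot create fluorine, sulfur or nitrogen, so the new peaks would show that material from the source reaches the stage. I will use the slide as planned, compare the two spectra at identical settings, and, if those peaks appear, record that the evaporator delivers.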